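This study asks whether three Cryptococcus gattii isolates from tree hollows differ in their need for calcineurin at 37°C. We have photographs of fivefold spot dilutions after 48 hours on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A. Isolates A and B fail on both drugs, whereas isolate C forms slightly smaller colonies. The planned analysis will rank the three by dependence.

Ranking will use two independent catalytic subunit deletions per isolate. Both drugs may incompletely inhibit calcineurin in C, although they use different partners and stop A and B. We therefore predict, on limited precedent, a larger defect after deletion. Untreated mutants losing n spots against untreated parents will be scored as roughly 5^n-fold reduced, allowing for defects at 24°C. Since an advantage on agar may vanish in broth, C will be called less dependent overall only if its mutants also lead in triplicate shaken cultures, followed at both temperatures for up to 96 hours.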